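Skimming the chromosome proteomics, I could have concluded that cells lacking condensin, a chromosome-compacting complex, carry fewer packaging proteins on their DNA. In fact whole chromosomes get lost during isolation, probably through fragility, so their proteins look scarce. Whenever an object's condition affects its recovery, the preparation can misrepresent the starting material.

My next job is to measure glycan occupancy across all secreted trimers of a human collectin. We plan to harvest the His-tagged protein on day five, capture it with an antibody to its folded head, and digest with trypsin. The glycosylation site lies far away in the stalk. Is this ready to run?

Here too, recovery depends on condition. Chromosomes must survive isolation, and my trimers must fold to suit an antibody. If those missing a glycan bind poorly, I'll underestimate vacancy.

With soluble HIV-1 envelope trimers, such capture can inflate occupancy by 20 percentage points or more, even far from the epitope, possibly because missing glycans accompany misfolding. For my collectin that is only a suspicion.

Matching amounts after isolation, as one does with chromosomes, wouldn't restore excluded trimers. I'll split two independent harvests between the antibody and nickel capture followed by size exclusion, checking the trimer peak on a native gel. I'll judge the gap between routes against production variation, and report the tag-purified value for secreted trimer.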